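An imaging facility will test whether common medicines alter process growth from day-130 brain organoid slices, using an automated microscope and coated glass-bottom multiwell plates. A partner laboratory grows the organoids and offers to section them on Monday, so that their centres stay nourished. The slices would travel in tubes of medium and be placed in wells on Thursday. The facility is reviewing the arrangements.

Question 1. Why do the three days in tubes matter?

Slices suspended that long may never attach to the wells.

Question 2. What should be arranged instead?

The facility should receive whole organoids, slice them on Thursday, and plate after 1–3 hours of recovery. Evidence on timing is sparse, so any delay needs checking against freshly cut slices from the same batch.

Question 3. What if the centres die meanwhile?

Some necrosis is acceptable. The dead portion usually separates, leaving a viable ring that attaches and extends processes.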